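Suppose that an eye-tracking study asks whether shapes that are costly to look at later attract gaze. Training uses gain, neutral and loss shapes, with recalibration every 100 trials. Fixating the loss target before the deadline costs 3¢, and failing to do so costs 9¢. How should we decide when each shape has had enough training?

A stopping rule presumes that the right thing is being learned, yet here the penalized act is the cheaper option. Choosing a cheaper option tends to become a habit. Each timely look saves 6¢, so further training could increase attraction that we would mistakenly credit to loss. This probably occurs with colors and keypresses, and needs checking for gaze.

First make all failures free. Let a successful look at the loss shape cost 10¢ with 80% probability and otherwise earn 10¢, reversing this for gain and paying nothing for neutral. Keypress responding largely holds up under these terms, but pilot the eye-movement version.

Then define training by successful looks. Always display the shape with the fewest, and stop when all reach a common total, sufficient in the pilot to produce gain capture. Close by asking what governed payment, and test whether those who cite shape show more loss capture, a possible sign that they noticed the target and deliberately avoided looking.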